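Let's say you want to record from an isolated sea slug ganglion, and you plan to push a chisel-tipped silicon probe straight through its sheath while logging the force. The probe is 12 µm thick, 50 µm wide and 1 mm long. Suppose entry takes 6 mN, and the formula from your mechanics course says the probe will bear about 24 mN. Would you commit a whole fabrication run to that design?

The intact sheath under that thin chisel is what a probe designer would spot. On some sheathed ganglia, such probes can buckle despite a severalfold calculated margin. We don't know that sea slug tissue does this, but it is reason enough to look.

Remember that P = π²EI/(KL)², where EI is bending stiffness and L is unsupported length. You used K = 0.7, for a pinned tip. Now take the worst case, a free tip, with K = 2. Your 24 mN becomes 3 mN, half of what entry requires.

So film about ten prototype insertions into fresh ganglia at realistic angles, with the force recorded alongside. If all go in, confirm with other animals and keep the design. Bowing near 24 mN tells you to remeasure the entry force with a stiffer probe and resize. Bowing far below it tells you to try the free-tip design.

For that, aim at three times the entry force, or 18 mN. Stiffness grows as thickness cubed, so you need about 22 µm. And if you can't test beforehand, 22 µm is what you should draw.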